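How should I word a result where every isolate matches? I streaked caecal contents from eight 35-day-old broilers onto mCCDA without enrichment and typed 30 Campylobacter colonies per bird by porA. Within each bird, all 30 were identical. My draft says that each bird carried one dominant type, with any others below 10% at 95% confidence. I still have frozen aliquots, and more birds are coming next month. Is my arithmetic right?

The arithmetic is right, but it bounds only pickable colonies. Picks often miss a co-dominant type growing on the same plate, and can all come from a type making up only about a fifth of direct reads. Picking more will not cure this.

For now, write: "One type was detected among 30 colonies; other types, even abundant ones, cannot be excluded." Then measure composition.

1. Bead-beat your frozen aliquots to extract DNA. For new birds, also plate a portion and extract all the growth, confluent areas included.
2. Dilute the extracts, starting at tenfold. Amplify the porA short variable region in triplicate with a high-fidelity polymerase, include blanks, and sequence deeply.
3. Infer exact variants, allowing length differences. Drop chimeras, sequences with stop codons and variants with ten or fewer reads overall.
4. Confirm that rarefaction curves plateau, and equalise depth. Take abundance from direct reads and culturability from sweeps.

The evidence for this bias is narrow and its mechanism unproven, so check your own birds. Fair picking misses a type at frequency p with probability (1 − p)^30, and a tiny value signals systematic disagreement. A known mixture will help reveal PCR bias.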